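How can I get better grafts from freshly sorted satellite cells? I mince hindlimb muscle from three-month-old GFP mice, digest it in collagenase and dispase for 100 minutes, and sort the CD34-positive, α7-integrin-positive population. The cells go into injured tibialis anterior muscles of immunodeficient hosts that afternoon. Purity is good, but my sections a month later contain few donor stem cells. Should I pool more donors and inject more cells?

The usual approach is to digest thoroughly, then chill the cells and inject promptly, but by then the damage has begun. Digestion activates the stress kinases p38 and JNK within 40 minutes, reducing survival and engraftment even in cells that are never cultured. Before adding donors, change the preparation.

Block both kinases with 10 µM SB202190 and 2.5 µM SP600125, added that day from DMSO stocks. Use these concentrations for digestion, red cell lysis, staining, sorting and collection. Put one-tenth as much in the harvest buffer and washes.

Cut digestion at 37 °C to about 40 minutes. At 20 minutes, let the fragments settle and move the upper phase into ice-cold HBSS with 0.2% BSA and full-strength inhibitors. Give the fragments fresh digestion solution for another 20 minutes, then pool, filter and sort.

The engraftment evidence for the inhibitors is limited, and the contribution of shorter digestion alone is untested. Run a DMSO-only preparation alongside yours. Look for better viability and yield per gram with inhibitors, then count donor stem cells in both sets of grafts.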